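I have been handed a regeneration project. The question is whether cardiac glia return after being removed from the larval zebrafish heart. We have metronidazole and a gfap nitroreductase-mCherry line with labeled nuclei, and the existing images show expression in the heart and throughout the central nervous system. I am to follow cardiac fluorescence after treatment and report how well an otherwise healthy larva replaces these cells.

I need the injury confined to the heart. A bath would hit central glia too, so poor recovery might just mean a sick animal. I will inject into the caudal vein, which can deplete heart cells with no detectable retinal loss.

Will the drug be too dilute? The whole-body average says so, but the heart meets the bolus before it spreads. Will it enter nervous tissue? Probably, though perhaps at too low a dose to kill. That explanation is unmeasured, so my images must decide.

I will try single and daily injections over days 3 to 5 against matched vehicle, keeping the lowest effective exposure. On day 6, I will count nuclei and calculate 1 − treated mean / vehicle mean from background-subtracted mCherry in heart and retina. If both drop, I will cut the dose.

Evidence for sparing is thin, so I want a retinal confidence interval that excludes meaningful loss, plus a direct look at brain, spinal cord and gut. Then I can start following recovery.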